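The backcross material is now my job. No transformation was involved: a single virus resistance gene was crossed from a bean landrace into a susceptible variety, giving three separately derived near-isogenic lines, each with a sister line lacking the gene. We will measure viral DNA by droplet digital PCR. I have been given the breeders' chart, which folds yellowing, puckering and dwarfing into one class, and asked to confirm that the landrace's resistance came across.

Backcrossing has stripped away most of the landrace genome, including any other loci that helped. I therefore shouldn't expect landrace health. The gene could reduce virus tenfold and clear one symptom while another keeps the plants in a bad class on the chart.

So I'll set the chart aside and give yellowing, puckering and dwarfing their own 1-to-5 grades, never added up or reduced to the worst. Someone else can code the pots. I'll grade against matching mocks early, midway and late, since an advantage may be brief.

Each line's benchmark is its susceptible sister. I'll compare them symptom by symptom with corrected Mann–Whitney tests. From the droplets I'll get viral copies per host reference copy in young leaves, then divide sister by carrier.

Less virus plus at least one milder symptom, repeated across pairs, counts as resistance, although linked donor genes could contribute. Anything unchanged goes down as incomplete protection. I have no firm evidence that bean symptoms separate, so I'll check which ones follow load and fix my endpoint before the second sowing.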